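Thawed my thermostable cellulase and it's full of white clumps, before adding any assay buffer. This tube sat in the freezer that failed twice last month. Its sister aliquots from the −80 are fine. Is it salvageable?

Possibly in part, but I'd use a good sister aliquot and retire this one. The clumps are almost certainly protein aggregated by slow thawing and refreezing, which thermostability doesn't protect against. Whatever remains soluble may still work.

If you're short of enzyme, this will tell you in about an hour:

1. Warm the tube to room temperature for 10 to 15 minutes and mix gently, without vortexing. Precipitated buffer salts should redissolve, while aggregated protein usually won't.
2. Spin at about 16,000 g for 10 minutes and move the clear supernatant to a fresh tube.
3. Remeasure the protein concentration, since the label no longer applies.
4. Assay it beside a sister aliquot at equal protein concentration, for example on 1% CMC with a DNS readout, staying in the linear range.

If the specific activity is within roughly 10 to 20% of the good aliquot, keep it at 4 °C and use it for routine work within a few days. Use the undamaged stock for kinetics or stability measurements. Discard it if activity is much lower, it clouds again or it smells off. Refolding the pellet isn't worth the effort when you have good aliquots.

For future batches, add 10 to 20% glycerol and snap-freeze single-use portions. Avoid sodium phosphate for storage, because its pH can drop sharply on freezing.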